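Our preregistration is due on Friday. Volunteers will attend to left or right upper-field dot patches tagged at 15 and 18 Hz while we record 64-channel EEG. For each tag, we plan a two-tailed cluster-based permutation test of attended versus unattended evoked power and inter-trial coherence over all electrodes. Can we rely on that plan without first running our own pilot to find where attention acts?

Your test includes every electrode, so it needs no advance guess about location, and you can skip that pilot. Picking the strongest channels would assume that attention acts at the response peak. With constant 10 Hz left and 12 Hz right lower-field flicker, scalp current density peaks contralaterally, yet the attention gain is ipsilateral. That location may not transfer to your tags and positions, but your plan doesn't depend on it. Define neighbours for your own cap, plot the attended, unattended and difference maps together, and register the test as proposed.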